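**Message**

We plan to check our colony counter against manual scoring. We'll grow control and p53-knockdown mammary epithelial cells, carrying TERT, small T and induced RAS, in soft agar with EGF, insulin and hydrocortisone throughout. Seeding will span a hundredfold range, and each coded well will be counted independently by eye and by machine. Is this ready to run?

**Reply**

Scorer bias would be most people's concern, but coding and independent counts cover it.

I did pause at the uniformly rich conditions, since differences that depend on stress can shrink when none is applied. With those three supplements always available, these cells can form colonies despite intact p53, so your two lines may look alike.

That would mislead you only if you were drawing conclusions from the difference between lines. You are comparing two counts of the same well. Any extra control colony is there for both observer and machine to find, and your seeding range provides sparse and crowded wells either way.

Go ahead in complete medium, feed as usual, and assess agreement well by well.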